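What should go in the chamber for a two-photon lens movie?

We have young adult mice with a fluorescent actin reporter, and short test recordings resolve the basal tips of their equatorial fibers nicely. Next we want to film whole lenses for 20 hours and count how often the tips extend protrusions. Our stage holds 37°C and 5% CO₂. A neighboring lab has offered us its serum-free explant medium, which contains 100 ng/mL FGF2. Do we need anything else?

Make up the medium with 1 ng/mL FGF2 instead. Your neighbors' dose drives differentiation, and even 5–25 ng/mL suppresses the protrusions you want to count and squeezes tips together. Leaving FGF2 out creates extra protrusions and stress fibers.

Support for this dose is mainly qualitative, and it may still reduce normal lamellipodia, so compare your final frames with freshly dissected lenses, aligned at the equatorial fulcrum. You want smooth hexagons in the youngest fibers and lamellipodia farther back. If they disagree, try 0, 0.5, 1 and 5 ng/mL and use whichever looks most natural.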